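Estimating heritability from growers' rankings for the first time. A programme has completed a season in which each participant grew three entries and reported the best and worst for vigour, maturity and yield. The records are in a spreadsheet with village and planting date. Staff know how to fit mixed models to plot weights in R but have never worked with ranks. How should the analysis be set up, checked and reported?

I would fit a one-stage Thurstonian model for each trait, with entries as random effects. It is essentially the mixed model staff already know, applied to unobserved plot values whose order the grower reports. Ranks have no units, so fix the residual variance at 1.

Arrange one row per participant and trait, with the three entries, best, worst, village and planting date. Best and worst together give the full order. Flag records naming the same entry for both, confirm whether best maturity means earliest, and check that shared comparisons connect all entries.

In R, you can write the model in Stan and run it through cmdstanr. Start with half-normal priors of scale 1 on the standard deviations and four chains of 2,000 iterations. Include entry and entry-by-village effects. Farm, village and planting date main effects cancel within a ranking, so date matters only in interaction with entry.

An easier start is the PlackettLuce package, followed by rma.mv in metafor on the log-worth contrasts with their full covariance matrix. Its residual variance is π²/6, about 1.64. This suits trials with about 30 or more farms per entry, though over 100 may be needed if genetic SD exceeds twice the residual SD. Entries that nearly always win or lose get huge standard errors and almost no weight, so genetic variance comes out too low. If you see such errors, use the one-stage fit or report only the order, since deleting those entries also trims the spread.

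Calculate single-plot heritability as Vg/(Vg + Vgv + Ve), using the genetic, entry-by-village and residual variances. For selection, report entry-mean heritability, approximately Vg/(Vg + Vgv/v + Ve/n) for v villages and n farms per entry. That formula is optimistic because ranking loses information, so prefer Cullis heritability: one minus the mean prediction error variance of entry differences divided by 2Vg.

Check for R-hat below 1.01, no divergent transitions and little sensitivity to the priors. Plot scores against raw win percentages to catch reversed coding. A useful rehearsal is to turn old plot weights into rankings of three and compare the two analyses.

Report numbers of farms, villages and entries, exclusions, variance components and both heritabilities with intervals. Label them as latent-scale, broad-sense estimates of grower-assessed traits. One season cannot separate genetic variance from entry-by-season interaction, so they probably overstate repeatability across years.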